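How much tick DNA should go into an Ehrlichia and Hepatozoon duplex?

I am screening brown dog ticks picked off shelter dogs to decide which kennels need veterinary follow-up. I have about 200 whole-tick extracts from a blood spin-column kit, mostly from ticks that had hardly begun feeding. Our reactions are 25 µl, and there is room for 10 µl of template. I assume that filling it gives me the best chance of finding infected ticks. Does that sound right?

Best answer: Start with 2 µl of undiluted extract, in duplicate. Ticks removed from animals can inhibit qPCR even with no visible blood and after column cleanup, so more template can mean fewer detections. You could easily miss this, because affected reactions tend to go entirely blank instead of coming up late. One target may also disappear while the other looks fine.

This has been seen with Ixodes, and not every laboratory finds it, so verify it for your species and reagents. Take 40–50 extracts that test negative, covering all feeding stages from your dogs. Put 10,000 copies of each target per reaction into the master mix, and run each extract at 2, 5 and 10 µl next to a spike-only control. Look at Cq, but most importantly tally complete failures for each target. A handful of extracts will not do, since zero failures among n still allows a true rate up to about 3/n.

Use only a volume with no failures, dropping below 2 µl if needed. Repeat any negatives from larger volumes before ranking the kennels.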